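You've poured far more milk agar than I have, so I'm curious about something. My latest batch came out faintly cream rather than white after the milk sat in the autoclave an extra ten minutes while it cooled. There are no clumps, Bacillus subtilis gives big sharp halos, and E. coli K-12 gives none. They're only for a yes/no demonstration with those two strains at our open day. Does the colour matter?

No, the colour doesn't matter, so go ahead and use them. The cream tint is mild browning from lactose reacting with milk proteins in the extra heat. Sharp halos with B. subtilis and none with K-12 show that the plates do exactly what you need.

Keep them bagged and inverted in the fridge, and inoculate a day or two ahead with the strains well apart. Once the halos look their best, seal and refrigerate the plates so the clearing doesn't spread into the E. coli side. They show up nicely against black card.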